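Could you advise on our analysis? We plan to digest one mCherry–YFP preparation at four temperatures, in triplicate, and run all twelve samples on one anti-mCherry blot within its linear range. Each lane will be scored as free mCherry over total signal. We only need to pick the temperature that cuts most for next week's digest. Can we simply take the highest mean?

Yes, once you allow for ordinary scatter, and here is why. Your score combines signals from two unlike molecules, and unequal detection would distort it as a percentage. Indeed, anti-mCherry blots can see the free protein so weakly that cleavage appears several times lower than it is.

To change your choice, however, that handicap would have to differ between lanes. You have the same fragment and the same parent on one membrane, so more cutting still gives a higher score. Compare the triplicates as planned, label the axis as share of signal, and use the temperature that comes out on top.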